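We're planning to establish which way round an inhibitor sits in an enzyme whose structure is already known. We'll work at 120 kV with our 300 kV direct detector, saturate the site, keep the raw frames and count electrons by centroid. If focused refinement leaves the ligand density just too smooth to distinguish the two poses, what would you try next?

I'd go back to the earliest averaging step, where a cloud of charge becomes one coordinate. A weighted average marks the start of a trail poorly, because everything deposited afterwards tugs it along. Later processing then treats the wrong coordinate as fact.

At your voltage, this affects events of about five pixels and up, probably because backscatter leaves a weak tail. Misplacing those electrons costs the fine detail that separates your poses, and you might decide that a well-ordered inhibitor is mobile.

Threshold the gain-corrected frames again and group connected pixels. Keep centroids for events of one to four pixels. For the rest, the brightest pixel is a clear improvement on the centroid, but you'll do better by giving every pixel in the event an equal fraction of one count, regardless of intensity. The evidence comes from one detector model, so confirm the cutoff and the signal-to-noise gain on yours.

Don't give up if resolution hardly moves with your old alignments. Run motion correction, particle selection and refinement afresh on the recounted movies, because cleaner images also align better, and then compare the two poses again.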